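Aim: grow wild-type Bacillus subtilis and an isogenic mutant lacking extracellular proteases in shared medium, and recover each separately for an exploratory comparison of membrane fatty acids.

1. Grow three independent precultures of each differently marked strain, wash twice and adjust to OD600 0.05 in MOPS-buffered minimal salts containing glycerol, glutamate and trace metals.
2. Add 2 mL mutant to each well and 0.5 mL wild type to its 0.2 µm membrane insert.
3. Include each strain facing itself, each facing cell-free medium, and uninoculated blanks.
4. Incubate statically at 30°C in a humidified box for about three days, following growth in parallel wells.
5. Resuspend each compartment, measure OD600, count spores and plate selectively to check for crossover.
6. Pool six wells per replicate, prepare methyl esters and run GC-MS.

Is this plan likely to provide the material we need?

Getting enough of each strain starts with whether both can feed themselves. A mutant lacking extracellular proteases would struggle if its nitrogen came from intact protein, but glutamate and glycerol are taken up directly. It should therefore grow whether it faces wild type, itself or cell-free medium. Static culture limits oxygen, although B. subtilis can grow at the air surface, and the humidified box should restrain evaporation over three days.

Recovery is the next place to lose material. Cells may form pellicles or settle on the membrane, but you resuspend each whole compartment, so you should collect most of them even if clumps make OD600 approximate. The inserts are the limiting side, providing about 3 mL per pool. As a rough estimate, an OD600 of 1 to 2 would give 1 to 2 mg of dry cells and tens of micrograms of fatty acids, which is ample for GC-MS. The 0.2 µm membrane should keep the strains apart, and selective plating would reveal leaks.

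The fatty acids could also come from something other than each strain's vegetative membranes. Some cells may have sporulated by day three, but your spore counts will show whether that complicates a comparison. Lipopeptides and small vesicles may cross the insert, yet their contribution should be modest beside cellular lipid, and such exchange is part of sharing medium. Finally, the insert and well differ in aeration and volume, which could shift the profiles independently of genotype. Your wells with each strain facing itself put both genotypes in both positions, so you can see that effect, while the uninoculated blanks cover fatty acids from plastic and medium.

I would go ahead as planned. I am reasonably confident that you will recover enough of each strain separately, and the remaining risks from sporulation and position are ones your design already lets you recognize in an exploratory comparison.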